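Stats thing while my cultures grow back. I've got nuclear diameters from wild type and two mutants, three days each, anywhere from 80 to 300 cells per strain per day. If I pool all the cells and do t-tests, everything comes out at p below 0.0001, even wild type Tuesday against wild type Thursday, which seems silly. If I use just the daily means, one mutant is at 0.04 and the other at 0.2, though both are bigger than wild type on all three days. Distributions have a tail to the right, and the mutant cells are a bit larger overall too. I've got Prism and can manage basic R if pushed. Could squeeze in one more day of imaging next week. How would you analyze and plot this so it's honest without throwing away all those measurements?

Use day as the replicate, compare strains within each day, and show every cell in a SuperPlot. Cells from one culture aren't independent, which is why Tuesday differs from Thursday. Your measurements still count, because they make each daily mean precise.

1. Log-transform the diameters to handle the right tail, then average for each strain and day.
2. In Prism, enter days as rows and strains as columns. Run repeated-measures one-way ANOVA, assuming sphericity, with Dunnett's comparisons against wild type. If your earlier tests were unpaired, this may help considerably by removing shared daily variation.
3. Back-transform the differences and report percentage changes with 95% confidence intervals. A p of 0.2 with three days means the effect is uncertain, not absent.
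4. Plot cells as faint dots colored by day, overlay the daily geometric means, and connect means from the same day. Give both day and cell counts in the legend.
5. Do the fourth day, with fresh cultures of all three strains and about 100 cells each. Commit now to reporting all four days whatever happens, and note that you added one after an initial analysis.

Measure cell size too, because nuclear size scales with it. Plot nuclear against cell volume and compare their ratio using the same daily analysis. If the ratio is unchanged, the mutants may simply be bigger cells.

A mixed model in R would probably give much the same answer, so Prism is enough.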